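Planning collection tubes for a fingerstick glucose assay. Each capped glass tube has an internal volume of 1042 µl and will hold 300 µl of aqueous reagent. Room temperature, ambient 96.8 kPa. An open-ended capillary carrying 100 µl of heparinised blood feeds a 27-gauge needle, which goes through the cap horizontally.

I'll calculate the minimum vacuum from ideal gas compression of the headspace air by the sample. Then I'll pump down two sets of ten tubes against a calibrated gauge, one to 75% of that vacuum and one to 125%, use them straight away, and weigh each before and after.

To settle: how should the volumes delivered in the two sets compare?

The 75% tubes should draw about 75 µl and stall with blood left in the capillary. The 125% tubes should take essentially all 100 µl, less a wetting film, followed by a little air. Expected weight gains are roughly 80 mg and 105 mg.

The headspace starts at 742 µl and a full sample reduces it to 642 µl. The minimum vacuum is therefore 96.8 × 100/742, or 13.0 kPa below ambient, making my settings 9.8 and 16.3 kPa. Flow stops when the headspace reaches ambient pressure, so draw capacity is proportional to the starting vacuum: 75 and 125 µl, with only 100 µl of blood available.

Does ignoring water vapour and surface tension matter in a tube this small? Vapour contributes roughly 2.5 kPa of the total pressure, and if it condenses during compression, it adds only about 2 µl to the weaker draw. The meniscus in a capillary of around 1 mm bore holds back roughly 0.2 kPa, worth about 2 µl the other way. A meniscus in the needle, with its 0.2 mm bore, could resist with roughly 1 kPa as the last blood passes, but the stronger tubes still have about 3.8 kPa of suction at that point. The horizontal feed adds no appreciable hydrostatic head.

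These corrections cannot move either set across the threshold, so the ideal gas calculation is adequate for choosing the vacuum.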